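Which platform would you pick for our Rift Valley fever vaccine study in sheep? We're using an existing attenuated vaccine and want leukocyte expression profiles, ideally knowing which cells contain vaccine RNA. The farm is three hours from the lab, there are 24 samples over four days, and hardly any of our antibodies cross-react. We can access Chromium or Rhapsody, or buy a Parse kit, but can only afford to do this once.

I'd pick Parse Evercode WT. You can fix samples each day and barcode all 24 together, without antibodies. It also uses random hexamers alongside oligo-dT, which may help because Rift Valley fever virus mRNAs lack poly(A) tails.

- Collect into EDTA, lyse the red cells and fix at the farm if you have a centrifuge and clean bench. Otherwise, transport blood cool and keep the delay identical for every sample.
- Fix about a million cells per sample where the kit allows, and store backup aliquots at minus 80°C.
- Aim for about 4,000 cells per sample, which fits the 100,000-cell kit, at 30,000 to 50,000 reads per cell. Sequence one sublibrary first.
- Map to the sheep genome plus all three vaccine segments.

Before committing, run a Mini kit on sheep blood handled the same way, including some vaccine-infected cultured cells as a positive control. Attenuated vaccines may leave very little RNA in blood, so save cell pellets and plasma for RT-qPCR, which will also be your fallback. Clear the fixation and transport with your biosafety officer.

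Chromium 5′ would be better if paired immune receptors became the priority, though you'd need custom sheep primers. Rhapsody is attractive for fresh neutrophils. With either, test the standard kit on infected cells before designing custom capture. Oligo-dT in the 5′ kit picks up LCMV and Pichinde RNAs, which also lack tails, but that may not carry over to your virus or to Rhapsody.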